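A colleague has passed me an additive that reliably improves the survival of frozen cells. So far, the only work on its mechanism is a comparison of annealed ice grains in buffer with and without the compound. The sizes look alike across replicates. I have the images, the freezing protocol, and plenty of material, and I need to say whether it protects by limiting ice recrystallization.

All I can say yet is that it shows no detectable inhibition alone. It might behave differently among cells, a possibility with limited support but a straightforward test.

I need four groups, independently prepared at least three times: buffer, additive, cells, and additive plus cells. I'll use the protective dose and washed cells matched at our freezing density. The cells-only group will reveal any simple obstruction of ice growth. If the additive clearly reduces grain size relative to cells alone, and by a greater fraction than it does in buffer, I'll report cell-dependent inhibition that may contribute to survival.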